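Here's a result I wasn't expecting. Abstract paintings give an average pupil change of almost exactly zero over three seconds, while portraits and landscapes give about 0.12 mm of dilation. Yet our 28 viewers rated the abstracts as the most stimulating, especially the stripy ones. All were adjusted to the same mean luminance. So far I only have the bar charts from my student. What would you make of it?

I suspect that zero is a constriction and a dilation cancelling out. High-contrast stripes constrict the pupil even at matched mean luminance, which could hide a later arousal response.

Ask your student for baseline-corrected time courses, with stripy and other abstracts separated. An early dip followed by a rise would support this. If so, measure roughly 0.3 to 1.2 seconds and 2 to 3 seconds separately, plus the slope over about 400 to 650 ms, treating the analysis as exploratory. Illusory motion in the stripes might add to the dip, though this is less certain. To check, compare viewers who did and did not see movement in the same painting.

If the stripy ones dip or stay low throughout, model the ratings alongside contrast, spatial frequency and brightness where people looked, and add phase-scrambled controls next time. If all the abstract traces are flat, check the markers and baselines, then consider that "stimulating" may have meant visually striking rather than arousing.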